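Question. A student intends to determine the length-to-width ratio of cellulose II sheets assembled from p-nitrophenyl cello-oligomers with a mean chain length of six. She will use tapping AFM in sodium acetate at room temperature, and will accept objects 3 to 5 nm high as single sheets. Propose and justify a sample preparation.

Model answer. She will measure shape on a support, while recognising her particles by height alone. Supports can alter the apparent shape of molecular assemblies, probably through rearrangement or selective attachment, and one dimension may stay plausible while others change.

On graphite, this material forms soft, poorly tracked circles about 3.5 nm high. They would pass her filter and give ratios near one, which she would wrongly credit to the synthesis.

She should use hydrophilic mica, which gives rigid sheets about 4 nm thick. The established preparation is to air-dry 60 µL of a 4 mg/mL aqueous suspension on 1 cm² of fresh mica for 16 hours, rinse it, and rehydrate it in 50 mM acetate, pH 5.0. Dilute, never-dried adsorption remains untested. She should measure isolated sheets at low force and describe them as mica-bound, dried and rehydrated.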